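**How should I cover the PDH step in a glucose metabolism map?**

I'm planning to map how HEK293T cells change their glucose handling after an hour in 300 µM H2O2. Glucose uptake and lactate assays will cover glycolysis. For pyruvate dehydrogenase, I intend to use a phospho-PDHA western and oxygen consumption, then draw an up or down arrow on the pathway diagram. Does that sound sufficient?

**Best answer**

You could end up drawing the arrow backward. In these cells, peroxide can strongly reduce inhibitory PDHA phosphorylation and boost respiration while PDH activity goes down. The inhibition comes from reversible oxidation of DLAT at Cys488, Cys586 and Cys618. Glutamine seems to fuel the extra respiration, though that rests on a single inhibitor. Not every lab sees this pattern, so try it at your own dose and density.

Take the same treated and untreated samples you blot, make mitochondrial lysates, and measure pyruvate-dependent NADH production. Include 0.2 mM GNE-140 to stop lactate dehydrogenase interfering. Label the result as activity, since it isn't live-cell flux.

For mechanism, PEG exchange displays oxidized DLAT as shifted bands. You can also put wild-type or C488S/C586S/C618S DLAT into knockout cells. The triple mutant escapes peroxide inhibition but has a higher baseline, so each line needs its own untreated control.

If activity moves opposite to phosphorylation, your western is fine for direction. If it drops while phosphorylation drops or stays put, draw the arrow down and test DLAT oxidation.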